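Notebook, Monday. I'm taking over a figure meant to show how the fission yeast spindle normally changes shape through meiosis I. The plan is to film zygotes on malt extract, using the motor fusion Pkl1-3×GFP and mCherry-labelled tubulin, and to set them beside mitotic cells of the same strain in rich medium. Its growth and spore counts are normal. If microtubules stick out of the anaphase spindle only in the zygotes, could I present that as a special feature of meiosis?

I should film zygotes with untagged Pkl1 on malt extract before calling anything normal. In fission yeast carrying Pkl1-3×GFP, anaphase protrusions appear in virtually every meiosis I, occasionally in mitosis on malt extract, and not in rich-medium mitosis. My planned panels would mix up tag, medium and division. The tag also draws out meiosis I metaphase and shortens that spindle, however good the growth and spores look.

I'll collect about 20 movies per strain with the same tubulin marker, at 25°C, taking stacks a minute apart for three to four hours. For assembly, the metaphase plateau and anaphase in turn, I'll compare length and duration.

The protrusion rate of untagged cells on malt extract isn't settled, so I'll count protrusions and collapses in both strains, in zygotes and their mitotic neighbours. For infrequent events I'll need around 100 cells each.

If both strains have protrusions, I'll look into the medium and marker before crediting meiosis. If only tagged cells do, I'll drop the claim. I'll build the figure from untagged cells and add GFP panels only for phases that match.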